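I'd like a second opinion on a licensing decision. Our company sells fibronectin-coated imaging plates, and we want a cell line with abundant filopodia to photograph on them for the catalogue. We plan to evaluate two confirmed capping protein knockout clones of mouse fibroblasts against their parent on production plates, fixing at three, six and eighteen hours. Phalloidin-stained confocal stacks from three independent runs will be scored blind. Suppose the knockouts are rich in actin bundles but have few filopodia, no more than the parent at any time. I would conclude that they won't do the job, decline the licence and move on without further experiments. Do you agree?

What does the company need? It needs cells that reliably look rich in filopodia when photographed on its own plates. What does the test record? It records almost exactly that, on production plates with a standard stain. Little is left to assume between the measurement and the decision.

Would a negative result be suspicious? Reducing capping protein can favour long filaments and filopodia, so I understand the original hope. But complete loss need not act like partial depletion. Uncontrolled elongation can drain the monomer pool and put actin into internal bundles. The result is biologically believable. Could the knockout have failed, or one clone be odd? Both clones are confirmed, and their agreement makes a clonal accident less likely. They are also the very cells on offer.

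Could the imaging miss real filopodia? Confocal stacks should capture dorsal protrusions as well as those along the plate. Bright bundles show that the stain works. Fixation can damage fine protrusions, and that is the gap I take most seriously. Still, routine fixation usually preserves plenty on a cell that has them in abundance. A line that needed special handling to show them would be a poor catalogue subject anyway.

Might the timing be wrong? Three, six and eighteen hours cover recently spread and settled cells. A brief burst just after plating is possible, but it would be a weak reason to pay for a licence. Might another coating give a different shape? It might, but you sell fibronectin, so that would not help. Blind scoring across three runs also makes it unlikely that a striking effect slipped past.

I agree with you, with high confidence for this commercial purpose. If the knockouts show few filopodia and never beat the parent, they are very unlikely to give you the photograph you want. Decline the licence and move on without further experiments.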